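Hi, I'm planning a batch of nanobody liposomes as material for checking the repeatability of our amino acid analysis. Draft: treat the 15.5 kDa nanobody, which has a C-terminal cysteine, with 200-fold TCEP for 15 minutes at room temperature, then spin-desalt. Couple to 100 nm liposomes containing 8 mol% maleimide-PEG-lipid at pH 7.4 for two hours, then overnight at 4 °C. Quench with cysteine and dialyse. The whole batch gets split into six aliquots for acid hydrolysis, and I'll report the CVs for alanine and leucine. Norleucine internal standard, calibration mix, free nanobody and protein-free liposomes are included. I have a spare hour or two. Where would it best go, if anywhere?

The number being reported is the scatter among six portions of one batch, so I care mainly about whatever could make those portions differ or leave too little protein to measure.

The nanobody will probably not be a single species. A large TCEP excess could open some internal disulfide as well as freeing the terminal cysteine, giving different attachment points or some misfolding. TCEP that escapes desalting can consume maleimide, and some maleimide will hydrolyse overnight. Those things would matter for a binding reagent. Acid hydrolysis, however, releases the same alanine and leucine from folded, unfolded, attached and unattached protein.

Similarly, dialysis may leave free nanobody behind, depending on the membrane cutoff. That would inflate an estimate of nanobodies per liposome, but no such estimate is being made, and dissolved protein divides evenly among aliquots. Very poor coupling followed by efficient removal could leave a weak signal. With desalting, an accessible cysteine and a generous 8 mol% of maleimide lipid, I have no particular reason to expect that.

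Could the first aliquot differ from the last? PEG-coated 100 nm liposomes do not settle appreciably during pipetting, and the cysteine quench limits further bridging through maleimides. Ordinary mixing should give equivalent portions. Any losses during preparation are shared by all six because the split comes afterwards.

The lipid does make this a different hydrolysis matrix from pure protein, and it may release ethanolamine or other compounds that appear in the chromatogram. The protein-free liposomes will reveal interference at the two peaks, and the free nanobody provides the lipid-free comparison. Norleucine cannot mimic release from a peptide chain, but it tracks subsequent handling losses, and variable release is properly part of the repeatability being tested. Alanine and leucine are both stable in acid, and any small contribution from the quench would be common to the batch.

Optimizing the reduction or adding a purification would improve properties that these CVs do not depend on. I would make the batch as written and keep the hour or two for something else.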